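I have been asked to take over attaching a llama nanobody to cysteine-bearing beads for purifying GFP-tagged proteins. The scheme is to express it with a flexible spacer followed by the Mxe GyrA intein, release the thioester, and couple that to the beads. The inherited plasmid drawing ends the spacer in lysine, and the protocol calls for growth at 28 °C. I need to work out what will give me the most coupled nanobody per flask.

That lysine worries me. It looks good in cleavage tables, but could let nearly half my nanobody hydrolyze off inside the cells, unable to couple. Arg and Gln carry the same risk. The spacer should tolerate a terminal glycine, so I'll use one, expecting much less loss. To get good release, I'll allow 200 mM MESNA at pH 7.4 at least 12 hours at room temperature. Gly hasn't worked for everyone, so I'll compare mass-corrected fusion and free intein bands on a thiol-free harvest gel, then check what remains uncleaved on the chitin.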